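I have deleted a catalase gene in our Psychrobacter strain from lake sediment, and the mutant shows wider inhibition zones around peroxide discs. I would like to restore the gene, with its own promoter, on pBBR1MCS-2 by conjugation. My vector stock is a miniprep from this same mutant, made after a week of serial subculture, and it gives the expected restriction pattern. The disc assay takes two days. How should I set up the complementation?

Go ahead with pBBR1MCS-2. A shuttle with a native replicon is the default when a Psychrobacter recipient is untested, because pBBR1 fails to replicate in some strains. Experience varies among laboratories, so the deciding check is whether your own strain maintains it. You recovered intact vector from this very mutant after a week of subculture, which answers that question.

1. Clone the catalase gene with its promoter into your stock in E. coli, and verify the insert by sequencing.
2. Conjugate the construct into the mutant, selecting with kanamycin and your usual counterselection against the donor.
3. Prepare the mutant and the wild type with empty vector as controls.
4. Streak transconjugants to purity and confirm that each carries the intended plasmid.
5. Grow independent cultures of all three strains under the same selection, match their densities, and run the disc assays together.

If the gene returns the zones toward wild-type size while the empty vector does not, you can attribute the peroxide sensitivity to loss of the catalase. There is no reason to rebuild the backbone.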